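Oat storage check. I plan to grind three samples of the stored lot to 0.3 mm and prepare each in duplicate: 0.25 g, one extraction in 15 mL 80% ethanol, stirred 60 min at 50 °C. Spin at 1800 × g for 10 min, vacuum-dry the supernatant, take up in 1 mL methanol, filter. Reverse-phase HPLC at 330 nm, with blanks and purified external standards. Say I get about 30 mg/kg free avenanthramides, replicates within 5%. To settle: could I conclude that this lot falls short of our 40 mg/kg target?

Your detector responds to anything that absorbs at 330 nm, including ferulic and caffeic acid derivatives as well as avenanthramides. Flour with no avenanthramides could therefore still give some peaks, and solvent blanks would not reveal them. But anything co-eluting would add to your result, making the true shortfall larger. UV detection has no equivalent of ion suppression, and roughly 7.5 µg/mL in the final methanol is comfortably measurable.

The more relevant danger is material that never reaches the detector. A single extraction could leave some in the pellet, and tight duplicates would not expose a consistent loss. For a true 40 mg/kg to read as 30, though, you would have to lose a quarter. You are using 60 mL of a good solvent per gram of fine flour, warm and stirred for an hour. The pellet should hold roughly 0.3 to 0.5 mL of the 15 mL, or about 2 to 3% of the dissolved material. Allowing for some adsorption and handling, I would roughly expect losses of several percent to a tenth, which brings you to about 32 or 33 mg/kg. Covalently bound forms stay behind, but they are outside a measurement of free avenanthramides.

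The result also has to be expressed like the target. Correcting for typical grain moisture would turn 30 into roughly 34 mg/kg on a dry basis, and a sum of the three main avenanthramides should not be compared with a specification that includes the minor ones. Those are matters of matching definitions, and they do not require a different extraction.

So yes, with the same compounds and moisture basis as your target, you could conclude that the lot falls short, by about a quarter as measured. Re-extracting the pellet would probably add a little, but is very unlikely to supply the missing 10 mg/kg.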